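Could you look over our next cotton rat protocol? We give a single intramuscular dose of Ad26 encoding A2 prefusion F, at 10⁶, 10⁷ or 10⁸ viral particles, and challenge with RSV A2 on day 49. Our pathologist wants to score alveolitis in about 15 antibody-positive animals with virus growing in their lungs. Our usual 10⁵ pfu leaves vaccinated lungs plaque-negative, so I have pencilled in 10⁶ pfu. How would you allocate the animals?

Change the strain and vaccine dose together. Almost every seroconverter will resist A2 even at 10⁶ pfu, which tends only to add background alveolitis. Challenge with 10⁵ pfu of RSV B Wash 18537, and place most animals at 2×10⁵ to 6×10⁵ particles, favoring the lower dose. Your present doses would largely cross-protect, so keep them only as small comparison groups.

That window has narrow support, so pilot your lot for roughly three quarters seroconversion. Divide 15 by the fraction both seropositive and lung-infected, then add a margin.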